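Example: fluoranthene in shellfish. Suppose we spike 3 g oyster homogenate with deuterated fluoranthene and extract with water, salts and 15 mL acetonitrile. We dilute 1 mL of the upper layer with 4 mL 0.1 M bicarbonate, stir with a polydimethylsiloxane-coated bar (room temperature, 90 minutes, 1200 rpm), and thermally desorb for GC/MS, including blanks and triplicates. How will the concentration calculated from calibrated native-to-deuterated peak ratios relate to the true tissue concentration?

Your fluoranthene starts inside the tissue, whereas the spike starts outside, so the first question is whether they extract equally. Oyster fluoranthene is mostly associated with lipid and is readily extracted from homogenate by acetonitrile. With the spike well mixed in, any mismatch should be small. Both forms then enter the upper layer, you take roughly a fifteenth of each, and both are stable in bicarbonate.

Ninety minutes may not bring the bar to equilibrium, and the roughly 20% acetonitrile keeps some fluoranthene dissolved. More may remain on glass or in residual lipid, or escape transfer during desorption. However, the two forms diffuse and partition almost identically, and the ring deuteriums do not exchange under these mild extraction conditions. Even if only half were collected, both peaks would halve and their ratio would hold. Incomplete uptake would matter only if the native peak approached the blank or quantification limit.

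Your calculated concentration should therefore match the true tissue concentration within ordinary analytical error. Use the calibrated ratio and the amount of spike to obtain the native mass, then divide by 3 g for a wet-weight result, with no further correction for aliquot size or recovery.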